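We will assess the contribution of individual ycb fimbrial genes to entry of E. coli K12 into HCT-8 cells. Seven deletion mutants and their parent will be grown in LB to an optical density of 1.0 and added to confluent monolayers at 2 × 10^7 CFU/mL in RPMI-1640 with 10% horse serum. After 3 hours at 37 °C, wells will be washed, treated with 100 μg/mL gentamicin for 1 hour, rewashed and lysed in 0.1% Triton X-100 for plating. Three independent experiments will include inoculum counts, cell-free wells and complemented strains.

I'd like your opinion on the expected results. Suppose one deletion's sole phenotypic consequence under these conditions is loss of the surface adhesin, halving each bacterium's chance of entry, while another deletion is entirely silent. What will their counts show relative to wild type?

I start from the fact that gentamicin protection is best suited to efficient invaders such as Salmonella and Yersinia, whose intracellular numbers dwarf any survivors outside. K12 enters poorly, so I wonder whether background could hide a twofold difference. If extracellular survivors made up 10% of the wild-type count, a true ratio of 0.50 would read as 0.55, and they would have to make up half to push it to 0.75. K12 is gentamicin-sensitive, and washing followed by an hour at 100 μg/mL should reduce outside bacteria by many orders of magnitude. Even entry by a rough 0.01% of the inoculum gives about a thousand colonies from half a millilitre. I therefore expect a small background, and the cell-free wells will check killing and carryover on the plastic.

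The method also assumes that bacteria tolerate the medium and the lysis. K12 lacks O antigen and is sensitive to complement, so horse serum that has not been heat-inactivated could reduce the live inoculum. I would use inactivated serum to keep counts comfortably high. However, neither deletion changes serum sensitivity under your supposition, so any killing, like any growth over the three hours, scales all strains equally. Brief exposure to 0.1% Triton is well tolerated by E. coli and is likewise shared.

Finally, I ask whether entry could saturate, since the bacteria outnumber the cells by roughly tens to one and may multiply. With so few getting in, uptake capacity is unlikely to be limiting, and counts should stay proportional to each bacterium's chance of entry.

I expect the adhesin mutant to give about 50% of the wild-type count after normalising to inoculum, with complementation restoring it towards 100%. The silent deletion should match wild type within experimental scatter.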